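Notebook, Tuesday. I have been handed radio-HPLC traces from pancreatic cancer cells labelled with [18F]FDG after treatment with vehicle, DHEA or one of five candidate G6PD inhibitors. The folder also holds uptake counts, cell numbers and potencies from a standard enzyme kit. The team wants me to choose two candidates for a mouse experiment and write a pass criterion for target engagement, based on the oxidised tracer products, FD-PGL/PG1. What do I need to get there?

The usual approach would be to pass whichever compounds lower FD-PGL/PG1 most, but that could throw out working inhibitors. DHEA and G6PDi-1 block glucose-6-phosphate oxidation, yet can raise these products in cells, and uptake may double or triple. The kit potencies therefore don't even tell me which direction should count as a pass.

Above all, I need to know which enzyme makes the peak here. I'll knock down G6PD and H6PD in separate cultures beside a non-targeting control, blotting for both to pick the labelling time, probably around 72 hours. I provisionally expect G6PD loss to remove most of the peak and H6PD loss to do little. Even if all five candidates agree, I can't skip this, because they could all oppose the knockdown.

Next I need each compound tested against the fluorinated substrate. I'll give lysates either glucose-6-phosphate or FDG-6-phosphate at 30 mM, with 0.6 mM NADP+, and read 340 nm with and without drug. A flat FDG-6-phosphate baseline won't exclude G6PD activity in living cells.

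For the cell comparison, I'll include DHEA and G6PDi-1 as unrelated references, dose an hour ahead, and label for an hour in 1 g/L glucose. I'll extract in cold 3:1 methanol and buffered saline, then run strong anion-exchange radio-HPLC with a phosphate gradient against enzymatically prepared standards. The lactone hydrolyses by itself, so I'll pool it with the acid.

Keeping peaks at least five times background, I'll divide each area by their sum and multiply by uptake per cell to estimate amounts. If FDG-1-phosphate climbs too, I'll suspect a broader metabolic shift. I won't score a rise as failed inhibition or as greater native glucose flux.

The shortlist and criterion must wait for those results. My reply will explain that the evidence is thin, differs between labs and is unconfirmed in animals, so the team must check the direction again in mice.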